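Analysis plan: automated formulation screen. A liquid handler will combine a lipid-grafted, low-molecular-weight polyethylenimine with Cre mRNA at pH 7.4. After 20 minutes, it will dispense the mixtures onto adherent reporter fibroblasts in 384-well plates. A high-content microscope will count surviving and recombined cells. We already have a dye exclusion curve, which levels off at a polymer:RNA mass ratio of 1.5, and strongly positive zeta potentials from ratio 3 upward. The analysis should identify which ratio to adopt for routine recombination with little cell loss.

Particle diameter will be examined before any formulation is ranked. Taking the lowest fully bound ratio is unreliable because dispersion can require more polymer than binding. A mixture can aggregate despite near-complete encapsulation and a zeta potential above +40 mV. It may then kill more cells and transfect more strongly than mixtures containing much more polymer, so ranking by signal can favor it too.

1. We will prepare ratios 3, 6 and 12, which are two, four and eight times the binding threshold, with equal RNA per well.
2. We will size robot-made samples of every ratio by dynamic light scattering after the 20-minute hold and again in culture medium. Diameters around a micron or larger will be flagged as likely toxic, regardless of charge or an acceptable polydispersity index.
3. Each flagged ratio will be remade at about pH 5.4, which increases amine protonation, with polymer and RNA doses unchanged. Buffer-only and polymer-only wells will serve as controls. Smaller particles together with recovered viability will implicate aggregation.
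4. We will image labeled RNA at 4, 8 and 24 hours. Large puncta and early uptake will support delivery by settling. Settling velocity is v = Δρgd²/(18η), where Δρ is particle density minus medium density, g is gravitational acceleration, d is diameter and η is viscosity. At equal density, tripling the diameter makes settling nine times faster.
5. We will choose by recombination among dispersed, well-tolerated preparations. Raising the ratio will be tried before adopting acidic mixing, which can reduce functional delivery.

Evidence for this behavior is narrow, so thresholds will come from our own replicate preparations. Settling will be reported as an inference, and pH may alter more than size. If all preparations are dispersed and survival falls with increasing polymer, we will consider free polymer the likelier cause. We will not extend conclusions to suspension cultures or animals.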